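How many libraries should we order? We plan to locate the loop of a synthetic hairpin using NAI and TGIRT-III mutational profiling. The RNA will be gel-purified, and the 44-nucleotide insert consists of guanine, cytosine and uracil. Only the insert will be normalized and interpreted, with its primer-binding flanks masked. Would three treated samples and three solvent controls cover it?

Truncated transcripts would be the common worry, but gel purification takes care of them. Sharing a scale among different residues raises another question, because an underdetected type can look inactive beside its neighbours. With your reagent and enzyme, the suspect is adenine. Though strong in other SHAPE protocols, it can gain the fewest mutations, perhaps because its adducts are poorly read, so its low signal needn't mean pairing. That could justify adding a reference RNA for calibration.

But the distortion needs adenines among the scored positions, and your insert has none. Order the six libraries. Aim for at least 1,000 reads per position in each, subtract the control rates, and normalize the insert as usual.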